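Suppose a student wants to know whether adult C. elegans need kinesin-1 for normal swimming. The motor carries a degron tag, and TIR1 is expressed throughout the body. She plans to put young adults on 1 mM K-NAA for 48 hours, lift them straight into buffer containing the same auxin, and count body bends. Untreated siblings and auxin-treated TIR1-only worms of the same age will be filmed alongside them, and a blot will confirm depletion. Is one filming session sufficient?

One session is sufficient. Repeated scoring matters when worms are taken off auxin to test recovery, because kinesin-1 returns slowly, and swimming that looks intact at removal can fail a day later while crawling recovers. These worms never leave auxin, and the student makes no claim about recovery or timing. A single endpoint after long, continuous exposure is enough to show that a protein is needed. She should film as planned and, if the depleted worms swim clearly worse than both control groups, conclude that normal swimming requires kinesin-1.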